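An input adjusted to a responsive subject may fall below the threshold of a less responsive one. The resulting silence makes a difference of degree look like a difference of kind.

Touch in rats, for example, is tested with filaments that bend at known forces. A series ending at 15 g serves for paws, but a feeding rat's chin often needs more. The chin can feel, yet the series may provoke no flinch.

Similarly, neurons can be made fluorescent by a dilute driver vector that switches on a second vector. A dose suited to the hippocampus can leave infected cerebellar Purkinje cells dark, probably because the switch trips less readily in them. More driver reveals them.

Consider a biochemical case.

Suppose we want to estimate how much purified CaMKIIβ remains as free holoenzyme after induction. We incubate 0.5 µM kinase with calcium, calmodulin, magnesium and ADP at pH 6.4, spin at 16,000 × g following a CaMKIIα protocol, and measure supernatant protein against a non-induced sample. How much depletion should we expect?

The centrifugal force corresponds to the filament or driver dose, and β to the chin or Purkinje cell. We should expect little depletion, and would overestimate free holoenzyme by counting suspended clusters with it.

Analogy cannot supply the right force, but β's behaviour is known. Its clusters largely escape 16,000 × g, probably because they are smaller or less dense than α's. Pre-clear the stock at 100,000 × g for 45 minutes, then spin the reactions at that force for 30 minutes, both at 4 °C. Measure pellet and supernatant, using the non-induced sample to establish background sedimentation. Since complete capture is unproven, report the remainder as unpelleted kinase.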